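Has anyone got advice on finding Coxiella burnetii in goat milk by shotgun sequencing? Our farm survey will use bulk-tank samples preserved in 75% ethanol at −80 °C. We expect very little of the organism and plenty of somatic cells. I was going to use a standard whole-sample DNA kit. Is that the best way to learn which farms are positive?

A whole-sample extract may give you almost nothing but goat reads. Before committing, pilot host depletion, in which animal cells are selectively lysed and exposed DNA is digested.

Don't dismiss it because of the ethanol. With HostZERO, Brucella abortus can be detected at a few tens of cells per mL in cow's milk preserved like yours. That is as far as the established result goes, and Coxiella in goat milk could fare worse. Here is how to find out.

1. In a suitably contained laboratory, spike target-free goat milk with your organism well above the qPCR detection limit. Do this before adding ethanol, so that the bacteria go through preservation too. Maintain containment until inactivation.

2. Store the spiked milk just as you will store the survey samples.

3. Extract three portions with depletion and three without, using HostZERO for both and omitting the host removal stage in the second set. For each, pellet the equivalent of 1 mL of milk at 16,000 × g and resuspend in 200 µL of PBS. At the bead-beating stage, use a precooled mill for 3 minutes at 50 Hz. Include unspiked milk and blanks.

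4. Measure Coxiella and goat copies by qPCR, and divide the first by the second. You want a higher ratio with depletion and a target signal still well above the controls. These numbers can reveal a loss but cannot tell you what caused it.

5. If both conditions hold, sequence at the low levels you expect on farms. Sequence the controls too, since users' experience is that kit DNA can masquerade as Pseudomonadaceae enrichment.

If neither set yields Coxiella, troubleshoot storage, extraction and the assay. If depletion fails either condition, use total DNA or change the preservation. If it passes and improves detection by sequencing, adopt it for the survey.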